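Choosing sensilla for bumblebee sugar thresholds

Among the six most distal A-type sensilla on the bumblebee galea, sensilla 4–6 fire more to plain water than sensilla 1–3. They are therefore not equivalent when measuring sugar activation thresholds by tip recording. Spike sorting does not separate these water-evoked spikes from those of the main sugar neuron, a limit known from practical experience rather than a measurement of separability.

The usual remedies, subtracting a water blank or adding a position term, assume that the background stays constant across stimuli. That assumption is unsafe, because lactose, xylose and mannose above about 10 mM shut down the water firing.

Estimate thresholds from sensilla 1–3 in every bee. This is a workable approach that costs half the positions, though it has not been compared with correcting the pooled data. Present demineralised water and a sugar series including 10, 100 and 1,000 mM, stopping at 500 mM where solubility requires. Use 2 s contacts at least 3 min apart, band-pass filter at 300–2500 Hz, and count spikes from 0.1 to 1.1 s after the contact artefact. Fit a mixed model with bee as a random effect, and take the threshold as the lowest concentration whose response significantly exceeds water (post hoc p<0.05). Keep the water comparison, since quieter sensilla are not necessarily silent.

What happens to the background in a stimulating sugar such as sucrose is unknown. Insect water-sensitive neurons are typically inhibited by rising osmolarity, so it may fall as sucrose rises, making a constant correction misestimate the sugar response. Alternatively, the sugar neuron itself may fire to water and be inhibited only by particular sugars, in which case subtraction might work and exclusion could discard more excitable sugar neurons. Under either explanation, using sensilla 1–3 leaves less water firing to confuse with the sugar response.

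The positional pattern is established for galeal A-type sensilla of commercial Bombus terrestris audax workers. In other species, castes, appendages or sensillum types, assume neither that positions are equivalent nor that the same ones are quiet. There, apply water to every position in a few animals; if all are similarly quiet, water firing gives no reason to drop any. If some fire more, use the quiet positions.

On the worker bumblebee galea, default to sensilla 1–3 for sugar thresholds, and test every concentration against water.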